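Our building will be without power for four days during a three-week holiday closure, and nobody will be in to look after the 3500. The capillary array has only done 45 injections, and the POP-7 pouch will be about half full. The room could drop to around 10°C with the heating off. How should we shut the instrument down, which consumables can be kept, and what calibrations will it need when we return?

Do a planned shutdown before you leave, and keep the array. At 45 injections it has plenty of life left, and drying out is a much bigger risk than 10°C.

Run the Shutdown the Instrument wizard with a fresh conditioning reagent pouch, and leave the pouch fitted. Follow the prompts to remove the array, then store it with both ends immersed in the recommended storage liquid, sealed against evaporation. Flush the water trap, back up your data, then switch off and unplug the instrument and computer to protect against surges.

Cap the POP-7 and keep it at 2 to 8°C somewhere with power, without freezing. It is worth reusing only if it is in date and has some on-instrument life left, and the software may flag it anyway. Discard both buffer containers, and have new ones, conditioning reagent and spare polymer ready. Move your Hi-Di, standards and kits to powered storage too.

On return, let the room and instrument warm for several hours to avoid condensation. Run the reactivation wizard with room-temperature, crystal-free polymer and fresh buffers, and clear any bubbles. Do a spatial calibration after refitting the array, followed by a spectral for each dye set you use. Finally, run a known standard. If peaks are broad, refill with fresh polymer and repeat before blaming the array.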